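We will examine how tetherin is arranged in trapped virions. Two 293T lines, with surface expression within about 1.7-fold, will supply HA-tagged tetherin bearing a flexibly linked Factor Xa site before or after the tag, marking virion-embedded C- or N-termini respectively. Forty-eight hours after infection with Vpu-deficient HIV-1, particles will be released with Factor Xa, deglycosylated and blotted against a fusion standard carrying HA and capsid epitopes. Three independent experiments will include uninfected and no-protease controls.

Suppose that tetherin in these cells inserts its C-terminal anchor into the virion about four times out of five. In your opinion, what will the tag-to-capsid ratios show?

Your readout depends on which side of the cut the tag stays. With the site before HA, the tag remains with the GPI anchor and pellets when that end is in the virion. With the site after HA, it remains with the transmembrane segment and pellets when the N-terminus is embedded. Each line therefore reports one orientation, per unit of capsid.

My first concern is that you are comparing two different proteins, which could differ in abundance, incorporation or cleavage. To erase a fourfold preference, though, they would need a fourfold opposing bias. If incorporation follows surface expression, your 1.7-fold difference would move the result to roughly 2.4- or 6.8-fold at the extremes, preserving its direction. Both proteins retain the same anchors and coiled-coil, and flexible linkers should keep both sites accessible. Slower cleavage would also mainly reduce particle yield, which the capsid denominator largely corrects. A large intrinsic bias seems unlikely.

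The other concern is that processing might remove or hide one tag selectively. Factor Xa can cut secondary sites, usually after arginine, but HA contains none, capsid is protected by the envelope, and substantial cutting elsewhere in the folded ectodomain is unlikely. Deglycosylation leaves HA intact and collapses the glycan smears into measurable bands. The fragments have different anchors and could transfer somewhat differently, but both retain most of the ectodomain, so I wouldn't expect a severalfold difference. The fusion standard corrects for the different sensitivities of the two antibodies.

I expect the HA-to-capsid ratio to be roughly four times higher with the site before the tag, reporting embedded C-termini, than with the site after it. The latter should still be above background, and both controls should give little signal. Quantify the cleaved bands within the standard's linear range, and report the result as a severalfold preference rather than a precise 80:20 split.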